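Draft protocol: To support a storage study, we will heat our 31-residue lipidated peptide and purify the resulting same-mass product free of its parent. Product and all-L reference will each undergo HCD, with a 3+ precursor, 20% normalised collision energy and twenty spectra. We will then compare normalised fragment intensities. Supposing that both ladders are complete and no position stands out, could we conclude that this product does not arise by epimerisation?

Comments: Masking by unchanged parent is the obvious objection, and your purification answers it.

The difficulty is that you would be drawing a conclusion from the absence of a difference. That is justified only if the conditions would show a real one. Complete, reproducible data cannot establish this, because a test that is blind to the change can produce them too.

For this peptide, the 3+ precursor is such a test. It breaks up well but fails to reveal D-residue sites that 4+ does reveal, for reasons that remain unknown. Your supposed result could therefore come from a true epimer, and you might dismiss a real route of degradation. Changing the charge only partly rescues the inference, since clear changes are confined to sites from about 11 to 21. Please revise as follows.

1. Isolate 4+ for both samples, keeping the energy and number of spectra.
2. Divide each intensity by the sum of matched fragments, and t-test product against reference for each doubly charged y ion. Check that independent reference runs agree.
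3. Find the strongest significant increase. A D-residue typically lies one or two bonds N-terminal to that cleavage, so report a window of about three residues and confirm with a synthetic epimer.
4. If the 4+ profile is also flat, write "no site located", and leave epimerisation open.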